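An output that levels off early is a poor gauge of the activity behind it. Much of that activity can be removed before the output starts to fall.

Platelets spreading on coated glass illustrate this. Mild inhibition of their motor protein, myosin, roughly halves the force with which they pull, yet their shape hardly changes. Probably only a little motor activity is needed to build a normal-looking cell.

Bacterial sensor kinases, which control genes by passing on phosphate, give a second example. A mutant with much reduced activity can still control a reporter gene fully, and its defect appears only when the purified enzyme is assayed. In both cases, output and activity must be measured separately.

**Worked case**

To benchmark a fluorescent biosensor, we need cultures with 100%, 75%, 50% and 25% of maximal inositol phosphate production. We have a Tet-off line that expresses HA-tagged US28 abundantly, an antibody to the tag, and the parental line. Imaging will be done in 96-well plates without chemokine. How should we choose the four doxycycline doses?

The task requires converting an amount of protein into a downstream output. Receptor corresponds to myosin or kinase activity, and inositol phosphate to shape or reporter response. Doses chosen to leave 75%, 50% and 25% of the protein would crowd the standards near the top, making a good sensor seem unable to distinguish them.

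Unliganded US28 shows an apparent receptor reserve, probably through saturation of a downstream step. About half the signal survives a tenfold cut, and even undetectable receptor can signal.

Choose the doses by measured signaling. Test zero and 1–1000 pg/ml doxycycline, adding points between 10 and 100, where protein may fall steeply. Divide inositol phosphate counts by total incorporated label, subtract the parental value, and express each result as a fraction of untreated. Interpolate the doses from that curve. The lowest standard may need a receptor level too faint to blot.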